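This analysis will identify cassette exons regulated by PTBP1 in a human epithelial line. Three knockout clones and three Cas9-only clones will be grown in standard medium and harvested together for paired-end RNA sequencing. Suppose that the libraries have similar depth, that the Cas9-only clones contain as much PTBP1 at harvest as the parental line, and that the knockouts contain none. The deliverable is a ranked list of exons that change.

Compare knockout and control clones directly, scoring each exon as 100 × inclusion/(inclusion + exclusion) so that changes in transcript abundance are not mistaken for splicing. Treat each clone as a replicate.

This design needs more care when control clones have lost much of the protein, since the narrowed contrast might conceal less sensitive exons. Here their PTBP1 equals the parental amount at harvest, so the contrast is between normal protein and none. We will keep the six-clone design and rank consistently changed exons by their difference in inclusion.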